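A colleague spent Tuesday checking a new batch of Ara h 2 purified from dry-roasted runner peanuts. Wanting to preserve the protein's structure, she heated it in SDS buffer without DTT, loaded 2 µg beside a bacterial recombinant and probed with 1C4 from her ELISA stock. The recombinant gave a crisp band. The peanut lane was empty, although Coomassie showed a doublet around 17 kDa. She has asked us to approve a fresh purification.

Repeat the blot with the same batch reduced in 75 mM DTT at 95 °C for 10 minutes, keeping a non-reduced aliquot several lanes away. Natural Ara h 2 from roasted peanuts can be invisible to 1C4 until it is reduced, for reasons nobody has established. The recombinant reacts in either state, so her control did not validate the buffer. Nor do ELISA performance and a disulfide-rich structure justify leaving DTT out. If bands appear at 16–18 kDa, they support identity, and she has no reason to start again.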